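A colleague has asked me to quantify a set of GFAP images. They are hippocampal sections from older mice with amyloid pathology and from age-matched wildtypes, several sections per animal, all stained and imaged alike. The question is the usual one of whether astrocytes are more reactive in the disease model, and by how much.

Reactive astrocytes near plaques merge into large GFAP-positive objects, whereas distant ones tend to stay separate and may lose staining. Overall coverage can therefore dip under wildtype despite real gliosis, and object size lets me pull the two changes apart.

I'll make one mask per calibrated image with a common threshold and measure it before and after discarding particles under about 1400 µm², with no shape restriction, splitting or hole filling. That value assumes 40 µm sections at 10×, so I'll pilot it and settle it before any comparison.

Each area, summed within an animal and expressed as a percentage of summed region area, gives me total and clustered coverage respectively. I'll report the pair for dentate gyrus, CA and stratum lacunosum-moleculare as well as the whole hippocampus, adjusting for litter and multiple testing. If only the clustered value rises, I'll suspect a focal response.

Labs disagree here, and higher totals are the commoner finding. I need to view my masks against the originals and see whether modest changes of setting overturn the answer.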